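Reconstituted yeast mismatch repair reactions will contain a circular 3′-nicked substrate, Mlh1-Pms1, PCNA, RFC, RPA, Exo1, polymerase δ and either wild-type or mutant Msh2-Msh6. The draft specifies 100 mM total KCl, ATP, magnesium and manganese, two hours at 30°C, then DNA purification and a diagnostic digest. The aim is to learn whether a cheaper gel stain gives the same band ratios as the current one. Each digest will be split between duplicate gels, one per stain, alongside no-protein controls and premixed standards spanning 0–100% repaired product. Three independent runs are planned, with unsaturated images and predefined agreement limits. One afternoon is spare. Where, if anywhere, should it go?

Each digest is split between the two gels, so whatever happened during repair is common to both stains. Suppose the band ratios agree. Agreement could be misleading if every sample sat near zero or complete repair, where a stain with a distorted response might still give the right answer. The premixed standards cover the intermediate proportions, however, and supply known values against which both stains can be judged. Clipping of bright bands could also make different signals look alike, but the images will be unsaturated. Noisy data could pass as showing no difference, but agreement limits fixed in advance require the measurements actually to be close.

Suppose instead that the ratios disagree. Unequal loading largely cancels in a ratio taken within a lane, and one badly stained gel would be unlikely to recur across three independent runs. Incomplete digestion or protein carried through purification would affect both halves of a sample. The cheaper dye might respond differently to short fragments or lose faint bands in background, but those are the very shortcomings being tested, and the standards and no-protein controls would help expose them.

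The reaction chemistry leaves more room for surprises. Manganese can promote Mlh1-Pms1 nicking that is less dependent on a mismatch, and salt concentration influences both specificity and yield. Over two hours, wild-type and mutant Msh2-Msh6 might therefore look alike through background repair or a shared plateau. That would matter for a conclusion about the mutant, but the conclusion sought here concerns how two dyes report the same DNA. Even if the reactions produced no repair at all, the standards would still test the stains across the full range, while the reaction lanes would show how each handles the background of a real sample.

A salt titration, a time course or a manganese-free reaction would thus refine the biology without changing which stain is bought. The plausible routes to a false verdict on the stains are already covered. The comparison should run as drafted, and the spare afternoon is free for other work.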